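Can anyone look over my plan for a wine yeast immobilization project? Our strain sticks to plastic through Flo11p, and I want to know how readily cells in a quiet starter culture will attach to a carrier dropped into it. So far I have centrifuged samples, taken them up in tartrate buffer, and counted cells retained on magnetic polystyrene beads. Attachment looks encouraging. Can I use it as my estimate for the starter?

Check it against unspun cells first. Some yeast adhesins become stickier after mechanical force. With Als5p, even one pelleting and careful resuspension can increase binding by well over half. That figure cannot be assumed for Flo11p, which needs its own comparison, but your preparation could be flattering the carrier.

Grow the starter in buffered medium suitable for the assay, or check your existing culture's pH and use it directly. Measure density on a sample you then discard. Keeping the medium constant, prepare untouched cells (U), pelleted and resuspended cells (S), and pelleted, resuspended cells vortexed at 2,500 rpm for one minute (V). Shake 1 mL of each with one bead per ten cells at about 170 rpm for a fixed period of ten minutes or less. Use triplicates from two or more starters.

U is your estimate, S/U shows what harvesting adds, and V/U shows total inducibility. If S matches U closely enough for your decision, your handling is acceptable, and you can test the effect of tartrate buffer separately.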